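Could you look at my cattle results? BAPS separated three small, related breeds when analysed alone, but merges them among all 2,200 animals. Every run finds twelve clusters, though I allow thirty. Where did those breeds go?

Most likely the search missed them. Maximum K also limits how finely BAPS initially divides the animals, so every run can overlook small, related breeds.

To check, cluster the same data with breed as the unit. If that log marginal likelihood is higher, your twelve clusters aren't optimal. Raise the individual-level maximum through 100, 300, 500 and beyond, until the score matches or beats the breed score and stops improving. Alternatively, start from the breed-level solution if your version allows.

The three may still merge, since BAPS only keeps splits whose improved fit outweighs the cost of extra allele frequencies, and other breeds' alleles can raise that cost. If so, report a hierarchical analysis, rerunning each main cluster about ten times with a maximum K of ten.

Either way, check that the three clusters match breed records and survive removing close relatives, since families can mimic breeds. Pairwise FST with confidence intervals would add support.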